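In unfixed cultures of rodent malaria parasites, Tubulin Tracker Deep Red labels a discrete spot in females and zygotes 4 hours after activation, but gives little or no microtubule signal in intact 24-hour ookinetes. Staining every stage directly can therefore suggest that microtubules are missing when they are present. The mature ookinete's membrane limits the dye's access to its microtubules. Briefly permeabilize ookinetes with lysophosphatidylcholine (LysoPC) before staining, and expect only some cells to label.

Results differ between labs, so anyone setting up this stain should first test a split 24-hour culture with and without LysoPC, using an early-stage sample as a positive control. Skip LysoPC if untreated ookinetes label, and if neither half labels, confirm that the dye works in the control before adjusting the treatment.

Prepare enriched PBS by supplementing PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Disperse ookinete clumps through a 26-gauge needle. Treat with 250 µg/mL L-α-lysophosphatidylcholine in enriched PBS for 2 minutes, then wash in enriched PBS. Stain in the same buffer with Tubulin Tracker at 1:2000 and Cy3-conjugated anti-P25 antibody for 45 minutes at room temperature. For imaging flow cytometry, resuspend in calcium- and magnesium-free Dulbecco's PBS and filter through 40 µm mesh. Gate on P25, independently of tubulin signal, then classify cells by shape without discarding mutants that stay round.

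Count the fraction of cells that label. If it is too low, the first thing to try is adjusting LysoPC concentration or exposure while watching cell shape. A dark cell may simply lack dye, so process mutants alongside wild type and confirm apparent defects by fixed-cell immunofluorescence or electron microscopy. Compare patterns across stages, because brightness also reflects dye access. Do not assume that treated cells remain viable or motile.

The staining failure and partial rescue apply to cultured *Plasmodium berghei* at 24 hours with this dye and protocol. Check before relying on direct staining between 4 and 24 hours, in other species or with other probes. Direct staining remains right for activating male gametocytes, male gametes and 4-hour females or zygotes.

By default, stain early stages directly, treat mature ookinetes with LysoPC, include an untreated aliquot in your first run, and report the fraction labeled.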